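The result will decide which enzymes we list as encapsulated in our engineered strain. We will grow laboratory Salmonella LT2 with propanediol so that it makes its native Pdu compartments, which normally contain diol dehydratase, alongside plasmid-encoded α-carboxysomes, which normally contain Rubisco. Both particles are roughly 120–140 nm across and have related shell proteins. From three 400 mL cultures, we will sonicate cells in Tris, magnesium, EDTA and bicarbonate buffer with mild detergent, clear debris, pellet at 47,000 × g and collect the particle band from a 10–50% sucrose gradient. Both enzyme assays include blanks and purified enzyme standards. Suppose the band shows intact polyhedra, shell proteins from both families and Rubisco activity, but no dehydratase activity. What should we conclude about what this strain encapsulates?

Propanediol should induce both Pdu shells and dehydratase, and Pdu shell proteins in the band would make failed induction unlikely. An active purified standard would likewise exclude a general assay failure, such as bad coenzyme B12. Neither tells us whether the cells' own enzyme survives the journey to the band.

That journey begins with sonication and detergent in a buffer suited to carboxysomes. Similar size and related shell proteins do not guarantee similar toughness, and Pdu compartments tend to be more fragile than α-carboxysomes. If they crack, dehydratase can escape. A free enzyme of roughly 200 kDa sediments far more slowly than a particle of hundreds of megadaltons, so at 47,000 × g it would mostly stay in the supernatant we discard. Any surviving Pdu particles could also settle outside the band we collect, since migration depends on mass and density as well as diameter. Even enzyme that reaches our band might be inactive, because the buffer lacks the propanediol and potassium that help stabilise it.

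Would intact polyhedra with both shell families rule out such losses? Carboxysomes alone could supply all the polyhedra and all the Rubisco activity. The Pdu proteins could arrive as shell fragments, emptied shells or subunits incorporated into carboxysome shells. We could therefore see exactly this result from cells full of properly loaded Pdu compartments.

Conversely, free Rubisco is unlikely to explain the positive result. At about 550 kDa, it should also mostly remain in the supernatant or near the top of the gradient, so activity travelling with intact shells is reasonable evidence of packaging.

We should list Rubisco as encapsulated, with good confidence, and record dehydratase as unresolved, because there is a substantial risk that purification lost or inactivated it. Before excluding it, we should track dehydratase by immunoblot and activity through the lysate, supernatant, pellets and whole gradient, and put induced LT2 without the plasmid through the same procedure to see whether native compartments survive it.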